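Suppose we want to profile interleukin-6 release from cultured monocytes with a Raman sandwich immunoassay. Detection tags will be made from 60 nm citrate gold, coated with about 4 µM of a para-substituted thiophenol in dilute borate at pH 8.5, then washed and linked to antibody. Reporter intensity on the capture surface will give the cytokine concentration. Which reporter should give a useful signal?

The signal is roughly the number of captured tags multiplied by the signal per tag. A reference spectrum speaks only to the second factor. The first requires particles that survive coating and washing in suspension.

For this colloid, survival follows the para group's Hammett constant, σp. Amino (−0.66) and hydroxy (−0.37) precipitate the gold entirely despite being polar. Methoxy (−0.27) leaves only about a fifth of the plasmon absorbance after the spin. Above approximately −0.2, freshly coated gold stays dispersed.

No band is strong enough to make up for having no tags, so σp must be the first filter. Nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) clear it comfortably.

Retained absorbance levels off once σp reaches zero, so ranking these three by σp recovers no more gold. The spectrum should therefore be the second filter.

This argument covers fresh coating, while the assay adds antibody and culture medium. We will compare colour and 539 nm absorbance after those additions, and proceed with nitro, read at its strong 1336 cm⁻¹ band.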